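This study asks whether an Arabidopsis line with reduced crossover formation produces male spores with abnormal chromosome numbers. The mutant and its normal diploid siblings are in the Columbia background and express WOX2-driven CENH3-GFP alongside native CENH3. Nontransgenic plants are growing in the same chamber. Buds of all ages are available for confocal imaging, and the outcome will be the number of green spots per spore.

Eligibility: Only late uninucleate microspores will be scored, recognized by their enlarged size, vacuole and single decondensed nucleus. Younger cells are easier to image, but they lack WOX2-driven signal. From the meiocyte until the mid-uninucleate stage, they also typically hold an autofluorescent dot that would be mistaken for a centromere. Dividing and older cells will be excluded because doublets, diffuse labeling and condensation obscure the count.

Validation: This window may not hold everywhere, as findings vary between laboratories. Before scoring, we will image bud series from normal reporter siblings and nontransgenic plants using one set of acquisition parameters. Sampling will start where the nontransgenic dot is gone and nuclear reporter dots are sharp.

Measurement: For each genotype, we will collect whole-nucleus z-stacks in three replicates of at least 100 spores, flagging unusually bright or large dots as possible mergers.

Interpretation: We will compare complete distributions. Counts above five will support chromosome gain, with nine or ten suggesting unreduced spores. Counts of four also arise after normal meiosis, so any claim of loss will require meiosis II spreads and inspection of tetrads for micronuclei.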